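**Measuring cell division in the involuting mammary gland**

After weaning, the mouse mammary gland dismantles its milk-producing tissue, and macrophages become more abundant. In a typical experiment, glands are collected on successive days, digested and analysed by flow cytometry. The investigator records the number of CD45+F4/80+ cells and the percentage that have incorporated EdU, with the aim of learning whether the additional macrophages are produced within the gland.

That percentage averages over a mixture, since F4/80 also labels monocyte-derived dendritic cells. It equals Σ(w × p), where w is each subset's share and p its labelled fraction. Hypothetically, dendritic cells forming one tenth of the gate and labelling at 30% give a reading of 3% without any macrophage dividing.

After removing eosinophils and monocytes, therefore, measure EdU separately in CD64+MerTK+ macrophages and the remaining CD11c+MHCII+ dendritic cells. Only an increase in the former supports macrophage proliferation. Transcript evidence implicates dendritic cells in cold brown fat, but the gland must be tested independently.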